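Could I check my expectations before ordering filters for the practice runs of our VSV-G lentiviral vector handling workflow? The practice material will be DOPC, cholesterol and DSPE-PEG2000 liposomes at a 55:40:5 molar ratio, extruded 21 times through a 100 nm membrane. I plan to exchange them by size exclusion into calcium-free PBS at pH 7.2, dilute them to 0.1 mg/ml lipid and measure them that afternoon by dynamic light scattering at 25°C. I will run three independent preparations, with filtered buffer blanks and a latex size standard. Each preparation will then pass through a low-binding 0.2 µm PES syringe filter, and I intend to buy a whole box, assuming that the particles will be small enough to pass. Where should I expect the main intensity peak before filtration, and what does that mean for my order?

Extrusion sets the size here, and 21 passes through a 100 nm membrane are ample to give a narrow population. DOPC with that much cholesterol is fluid at room temperature, so it should extrude readily. The vesicles usually come out slightly larger than the nominal pore because they deform on the way through. Light scattering also weights the larger ones more heavily and counts the hydrated PEG layer, which adds several nanometres to the diameter.

What would upset your order is growth after extrusion, so consider whether anything could cause it. Salt screens the modest negative charge from the DSPE-PEG, but 5% PEG lipid provides a steric barrier that works well in PBS. There is no calcium to bridge the surfaces, the pH is mild, and an afternoon leaves little time for chemical breakdown. The cholesterol is within what this bilayer can hold, so crystals are unlikely, and the PEG lipid fraction is too low for me to expect a substantial population of micelles or discs. Size exclusion should change the buffer while leaving the diameter much the same.

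The measurement itself looks sound too. At 0.1 mg/ml, vesicles of this size should scatter plenty of light without troublesome multiple scattering. Dust could produce a false large peak, but your blanks help identify that, the latex standard checks the instrument, and three preparations will expose an odd batch. The lentiviral purpose doesn't change any of this, since your practice particles carry no VSV-G or other protein to make them stick. For the same reason, their recovery will tell you about handling technique more than about eventual vector yield.

I would expect one main intensity peak at roughly 110 to 140 nm in diameter, most likely near 120 nm, with a polydispersity index around 0.1 or lower. That is comfortably below the filter rating, and flexible PEG-coated vesicles should pass through low-binding PES with little change in size and only modest loss, mostly in the liquid the filter retains. I am confident your expectation is right, so go ahead and order the box.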